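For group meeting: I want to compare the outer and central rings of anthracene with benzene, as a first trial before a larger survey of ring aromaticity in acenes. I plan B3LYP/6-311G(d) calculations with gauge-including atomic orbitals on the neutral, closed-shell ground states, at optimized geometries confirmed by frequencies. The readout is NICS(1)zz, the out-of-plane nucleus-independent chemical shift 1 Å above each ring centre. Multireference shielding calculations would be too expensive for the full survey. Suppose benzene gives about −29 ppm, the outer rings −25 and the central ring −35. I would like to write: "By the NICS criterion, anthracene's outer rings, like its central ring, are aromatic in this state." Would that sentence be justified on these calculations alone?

The proposed sentence makes a qualitative claim under a named criterion, so the question is whether any error could turn a non-aromatic outer ring into one reading −25 ppm.

The electronic structure method is the first candidate. Longer acenes develop open-shell character that makes restricted B3LYP less trustworthy, but anthracene's ground state is reasonably described as a closed shell. Gauge-including orbitals handle the origin dependence, and the geometries are confirmed minima. Functional and basis errors might plausibly amount to a few ppm, far short of erasing the signal. Taking the out-of-plane component at 1 Å likewise reduces the σ contribution to well below this size.

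A more specific concern is that benzene stands alone, whereas each probe in anthracene feels currents throughout the molecule. Could the outer rings be borrowing their shielding from the centre? An outer probe lies about 2.4 Å sideways from the central ring's axis and only 1 Å above the plane. There, a current confined to the central ring gives a weak field, expected to be slightly deshielding, so it could not supply −25 ppm. Currents around two rings or the whole perimeter do contribute, but these pass around the outer ring itself and are part of its magnetic aromaticity.

Those shared currents would matter if −35 against −25 were used to rank local aromaticity, or to call the central ring more aromatic than benzene, because the rings sample overlapping circuits differently. The sentence makes neither claim, and it does not extend to energetic stabilization or to longer acenes. It needs only a clearly diatropic response at both positions, and the outer value is about 86% of benzene's.

If the values come out as supposed, the sentence is justified on these calculations alone. Go ahead as planned and present it as written.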